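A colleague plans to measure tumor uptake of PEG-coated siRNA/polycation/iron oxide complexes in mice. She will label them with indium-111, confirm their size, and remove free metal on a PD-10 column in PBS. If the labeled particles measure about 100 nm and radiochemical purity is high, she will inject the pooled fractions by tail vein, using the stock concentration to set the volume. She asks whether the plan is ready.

Her size reading will come from particles that have yet to enter the column, and her purity reading will only report how much indium is bound. Neither describes particle size in the syringe. On one PEG-coated iron oxide platform labeled with nonradioactive indium, the stand-in for her isotope, such complexes leave a PD-10 column in PBS with a second, micron-scale population. She should expect the same, and injected aggregates risk lodging in lung capillaries.

The plan needs two changes. First, she should pass the pool through a sterile 0.22 µm membrane, such as PVDF. This removes the large population and leaves one near 80 nm, with about 80% recovery across the filter.

Second, she should measure the filtrate's concentration, because the whole preparation can leave it roughly twentyfold below the stock. For a dye-labeled carrier, fluorescence against standards of the same particles works. Injection volume is then dose per kilogram times body mass, divided by filtrate concentration.

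Approve the plan with these changes once she confirms that the volume is permitted and carries enough radioactivity.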